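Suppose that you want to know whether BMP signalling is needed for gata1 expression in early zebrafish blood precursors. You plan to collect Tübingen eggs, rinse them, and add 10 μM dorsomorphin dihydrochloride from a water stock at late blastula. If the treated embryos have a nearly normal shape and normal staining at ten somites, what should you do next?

Such a result can come from dosing embryos inside their chorions. This treatment moderately dorsalizes dechorionated embryos. Its effect is greatly reduced in intact ones, though that finding is less secure. Normal staining therefore shows neither that the drug is inactive nor that blood precursors can do without BMP.

Dechorionate a new batch, handling treated and control embryos alike. From late blastula, give 10 μM drug or an equal volume of water, and confirm dorsalization before interpreting gata1. Do this repeat before you raise the dose or report a negative result.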